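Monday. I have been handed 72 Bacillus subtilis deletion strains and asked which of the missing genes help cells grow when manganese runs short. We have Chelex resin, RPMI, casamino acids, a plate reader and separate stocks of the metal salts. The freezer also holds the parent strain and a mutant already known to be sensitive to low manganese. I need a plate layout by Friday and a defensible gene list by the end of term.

My instinct is to strip the metals and restore everything except manganese. But many enzymes can use iron instead, and just 1 µM iron can rescue a mutant that copes badly with manganese scarcity. I would score it as normal and never revisit it. So iron and zinc stay out too, including from the preculture.

My steps will be these.

1. I will Chelex-treat RPMI containing 1% casamino acids, then add only 1 mM MgCl₂ and 100 µM CaCl₂. That is my base.
2. I will preculture overnight in base and dilute 1:100.
3. Each strain gets five conditions: base alone, 1 µM manganese, 1 µM iron, 1 µM zinc, and all three. If plates run short, I will start with the first two and give hits the full panel.
4. Before the main run, I will pilot the parent and the sensitive mutant, since the parent alone cannot reveal masking. If the parent barely grows, I will titrate in the smallest workable supplement and confirm that the mutant's defect survives.
5. I will calculate R = mutant OD / parent OD in each condition, using blank-corrected readings before the plateau. Candidates have R below one in base and nearer one with manganese. Those that iron also rescues stay on my list.

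My base lacks several metals, so I still need independent evidence for manganese. I will check whether removing the manganese importers worsens each defect, comparing against the importer-deficient parent. Alternatively, calprotectin should produce the defect while its variant that cannot bind manganese should not.

Then I will measure cellular manganese and a starvation reporter. Unchanged content with a stronger signal would suggest increased demand. I will also retest with other carbon sources and oxidative stress, which can erase or reverse a phenotype.

The evidence for iron masking covers one gene in one species, and cofactor substitution is an untested explanation. My iron wells will show whether masking happens here.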